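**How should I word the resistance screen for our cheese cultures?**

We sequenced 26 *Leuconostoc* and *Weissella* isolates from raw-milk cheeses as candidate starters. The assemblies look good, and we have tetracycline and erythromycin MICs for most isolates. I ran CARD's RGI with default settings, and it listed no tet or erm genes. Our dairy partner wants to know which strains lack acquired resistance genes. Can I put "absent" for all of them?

**Best answer**

Not yet. Default RGI shows only Perfect and Strict hits. Strict requires passing a gene-specific bitscore cutoff, which can be so tight that a full-length, 99% identical protein is classed as Loose and hidden. If your strains share such a variant, you could miss every carrier, however good the assemblies.

1. Rerun `rgi main` with `--include_loose`. Don't rely on `--include_nudge`, which ignores length.
2. Filter protein homolog hits in every category, starting at 80% identity or more and 80–120% of reference length. Check that alignments span most of the reference.
3. Those thresholds are unvalidated, so sort by identity and look for a gap above the many weak matches. Inspect intermediate hits and scores just below `Pass_Bitscore`.
4. Run ResFinder on every assembly, keeping imperfect matches. Count intact genes supported by both tools, and settle disagreements by direct alignment.
5. Compare with your MICs, searching the annotation if resistance remains unexplained.

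Write "not detected", with versions and thresholds. How often RGI misses genes is unclear, so test a known carrier if you have one.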